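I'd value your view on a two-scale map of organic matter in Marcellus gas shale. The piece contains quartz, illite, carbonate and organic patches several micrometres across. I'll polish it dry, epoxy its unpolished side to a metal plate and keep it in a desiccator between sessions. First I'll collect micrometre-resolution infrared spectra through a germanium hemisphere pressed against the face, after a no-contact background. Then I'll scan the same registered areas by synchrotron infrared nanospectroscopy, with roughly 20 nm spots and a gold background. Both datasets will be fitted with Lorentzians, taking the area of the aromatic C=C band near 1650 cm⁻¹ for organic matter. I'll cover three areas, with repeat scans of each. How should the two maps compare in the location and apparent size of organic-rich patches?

The two methods sense the same absorption over different volumes. At 1650 cm⁻¹ the wavelength is about 6 µm, and germanium gives a lateral resolution of roughly 1 to 3 µm and a depth of about half a micrometre. The tip samples only tens of nanometres. Patches several micrometres across are accessible to both.

Water associated with illite bends near 1630 cm⁻¹, and a desiccator will not remove it all. To create false patches, however, it would have to rival the absorption of nearly solid organic matter. Illite has little swelling interlayer space, and dry polishing and storage should leave roughly a percent or two of water by weight. Even allowing for water's stronger band, this should give a weak background in clay, affecting faint margins more than organic cores. Checking the O-H stretch near 3400 cm⁻¹ would identify doubtful areas.

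Pressing the hemisphere could mark soft organic matter before the second scan. The surrounding mineral framework should carry most of a moderate load, though, and displacing whole patches would require damage obvious in the tip's topography. Slightly recessed patches may lose some signal through poorer contact without changing position.

The maps should therefore place the main organic-rich patches in the same locations. In the germanium map they should look smoother and often broader, by roughly a micrometre or two, with close neighbours merged. Nanospectroscopy should show sharper boundaries, mineral inclusions and small patches that the coarse map averages away. Blurring it to the coarser resolution should recover a similar pattern, though not identical intensities.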